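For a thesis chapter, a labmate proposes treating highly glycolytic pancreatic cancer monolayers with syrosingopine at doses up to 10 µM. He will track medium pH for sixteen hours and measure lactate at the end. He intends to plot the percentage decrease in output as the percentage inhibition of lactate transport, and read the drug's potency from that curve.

Build the potency curve from direct permeability measurements. In these cultures, an acute loss of roughly 70–90% of permeability hardly alters sixteen-hour output.

At each dose, he should equilibrate pH-dye-loaded cells with 30 mM lactate for five minutes, then change to lactate-free solution in 25 milliseconds without removing drug. Permeability is initial pH slope times intrinsic buffering capacity, over the product of cytosolic proton and lactate concentrations. Cytosolic lactate is 30 mM × 10^(intracellular pH − loading pH).

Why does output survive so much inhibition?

That isn't settled. Lactate may accumulate until the remaining transporters carry the load, and pancreatic lines do tolerate 20 mM added lactate. Alternatively, permeability might recover, so he should remeasure it at sixteen hours.

He should keep the output assay to check his line, since other labs find lasting decreases in other cancers. Any dip calls for cell counts and a pH-matched lactate challenge, and every dose needs intracellular pH. Limited evidence from one line suggests that 10 µM syrosingopine acidifies cells and slightly lowers output, without establishing causation.

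Approve the plan once permeability and output have separate curves.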